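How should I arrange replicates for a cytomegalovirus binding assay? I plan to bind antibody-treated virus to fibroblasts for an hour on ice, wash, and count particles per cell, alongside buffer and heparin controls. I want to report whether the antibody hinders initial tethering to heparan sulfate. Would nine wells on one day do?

Losing cells in the washes won't lower your signal as people often fear, since you count per cell. The subtler issue is the early endpoint, which misleads when it stands in for a later achievement. Hormone-deficient fly larvae given cholesterol, for example, can moult once and seem rescued, only to stall. With this virus, normal binding on ice can hide poorer retention at 37°C, probably because tethering survives while firm binding fails.

Your antibody might do that too, but tethering is itself your question, and a later loss can't change the answer. Keep the cold assay as planned. Repeat the nine-well layout on three independent days, with three wells per treatment each day. Confirm that heparin lowers binding, calculate each day's antibody-to-buffer ratio, and treat days as your replicates.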